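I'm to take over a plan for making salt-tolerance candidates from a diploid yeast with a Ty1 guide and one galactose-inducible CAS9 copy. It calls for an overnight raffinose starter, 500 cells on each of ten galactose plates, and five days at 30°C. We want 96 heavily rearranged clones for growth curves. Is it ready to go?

The damaging activity stays on while colonies form. Whenever growth is penalised like that, variants that dodge the penalty inherit the culture. I recall that bacteria lacking a mutation needed for a nutrient can regain growth after preculture with it, probably because compensating mutants take over. My variants would be cells without CAS9, and I'd get fewer clones, less altered, than planned.

The available figures are rough, but 0.1% survival means about five colonies altogether. Most would lack CAS9 while still averaging around three alterations, probably because cutting is what removes the gene. A short pulse gives that many and spares most cells.

I'll change the plan to three hours in galactose, then 200 cells per glucose plate. I'll remove the guide plasmid, keep clones whatever their CAS9 genotype, and sequence a handful first.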